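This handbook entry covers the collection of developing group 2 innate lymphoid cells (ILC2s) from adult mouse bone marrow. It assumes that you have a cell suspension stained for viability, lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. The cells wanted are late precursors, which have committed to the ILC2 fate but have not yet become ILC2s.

1. Gate live, single Lin⁻ CD127⁺ CD135⁻ cells to remove other lineages and earlier lymphoid progenitors.
2. Accept every level of α4β7. It falls as IL17RB appears, so the customary positive gate loses late precursors.
3. Take ST2⁻ IL18Rα⁺ cells. This excludes ILC2s while keeping the target, because IL18Rα persists through commitment and disappears only after ST2 comes on.
4. Collect the PD-1⁻ IL17RB⁺ fraction, because both earlier stages still carry PD-1. Place the boundaries with fluorescence-minus-one controls so that background is not mistaken for staining.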